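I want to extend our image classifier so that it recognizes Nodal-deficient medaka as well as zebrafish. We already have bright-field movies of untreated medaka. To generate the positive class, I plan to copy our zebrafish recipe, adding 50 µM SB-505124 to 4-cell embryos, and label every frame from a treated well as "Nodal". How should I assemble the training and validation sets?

Hold back the drug until the medaka are blastulae, because your labels depend on it. Earlier exposure can make this species disintegrate, so your network could score well simply by learning that debris means Nodal loss.

Raise the eggs in their chorions at 28 °C and select stages 10–11 by eye, roughly 6–8 hours after fertilization. Then add just 7.5 µM, which is 0.75 µL of 10 mM stock per mL, and leave it on. Film these embryos and solvent-treated siblings at 5-minute intervals from about hour 8 to hour 45.

Assign labels from what each embryo becomes. A positive example stays whole, loses somites and has severe central nervous system defects, frequently with cyclopia. Give disintegrated embryos their own class. Mark frames before late segmentation as uncertain, since yolk, oil droplets and filaments obscure the defects.

Split training and validation data by clutch so that no embryo appears in both. The recipe has little testing across strains, so check survival and phenotype in one clutch before filming the full set.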